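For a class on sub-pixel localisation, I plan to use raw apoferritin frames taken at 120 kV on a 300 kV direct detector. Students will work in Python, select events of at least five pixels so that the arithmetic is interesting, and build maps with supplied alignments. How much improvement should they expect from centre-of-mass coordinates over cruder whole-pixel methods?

Selecting the biggest spots can also select the most lopsided. Averaging across more pixels improves a position when they surround the source evenly, but if the extra pixels lie mostly on one side, it gives a precise coordinate for the wrong place.

Your large events probably owe their size to a weak backscatter trail. The maximum seems to stay near the impact while the centre of mass follows the trail, so students expecting an improvement may decide that their correct code is broken.

Expect simply taking the brightest pixel to win, perhaps by over half an ångström. Sharing each count uniformly, as 1/N over N pixels, should be better still. This ranking comes from one detector model, so run it yourself beforehand. Then add the smaller events, where centroid and brightest pixel perform similarly, and have the class finish with centroids below five pixels and uniform sharing for the rest.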